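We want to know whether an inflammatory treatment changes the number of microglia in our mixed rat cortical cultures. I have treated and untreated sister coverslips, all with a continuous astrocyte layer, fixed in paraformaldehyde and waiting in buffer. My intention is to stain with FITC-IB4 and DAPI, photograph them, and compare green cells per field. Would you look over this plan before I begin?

Base the total on Iba1 or CD11b, which label both round and ramified microglia. In these cultures, IB4 may show only the round, activated cells clearly, and relaxing the threshold brings in background from the astrocyte layer. Untreated coverslips suffer most. If two thirds of their microglia were ramified, you might find just a third, and treatment-induced rounding would resemble proliferation.

1. Permeabilize with 0.1% Triton X-100 and block in 2% donkey serum for two hours.
2. Apply rabbit anti-Iba1, initially at 1:800, overnight at 4°C.
3. Add a Cy3 secondary for one hour, then DAPI and FITC-IB4 in buffer containing calcium.
4. Photograph at least ten random fields per culture at fixed settings, chosen without looking at FITC.
5. Count every nucleus in an Iba1-positive body. Report that density alongside the fraction that is round and IB4-bright.

The lectin's shortfall has been seen but not quantified. Before trusting it alone, score it on untreated coverslips with Iba1 hidden, then check whether the two counts agree.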